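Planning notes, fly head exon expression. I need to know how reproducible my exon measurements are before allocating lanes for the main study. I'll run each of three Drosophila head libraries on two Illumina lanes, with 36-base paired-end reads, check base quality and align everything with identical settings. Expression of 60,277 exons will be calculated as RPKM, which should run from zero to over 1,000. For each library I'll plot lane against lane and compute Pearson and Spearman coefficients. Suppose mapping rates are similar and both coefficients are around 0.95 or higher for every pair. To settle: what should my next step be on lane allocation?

Let's ask where the lane-against-lane correlation comes from. It was inherited from microarrays and whole-gene measurements, and it reassures us only if most features have enough signal to be measured precisely. Our exons are short, and many will collect just a handful of reads.

Pearson will be dominated by the most abundant exons, and Spearman stays high because twofold errors barely disturb ranks spread over orders of magnitude. How much could they hide? Suppose, roughly, that we map five million fragments per lane. A 200-base exon at 5 RPKM then expects five fragments, giving 45% sampling error. At 1 RPKM it expects one, and will be detected in only one of two lanes nearly half the time. Thousands of exons could behave this way with flawless lanes and coefficients of 0.95.

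So we shouldn't conclude that one lane per library is enough. Our next step is to return to raw counts, plot lane log-ratios against mean count, and tabulate detection disagreement by coverage. We should expect good agreement for abundant exons and poor agreement for sparse ones. If the scatter is Poisson, we allocate lanes to give our target exons about 25 fragments for 20% error, or 100 for 10%, and exclude those we cannot afford to cover.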